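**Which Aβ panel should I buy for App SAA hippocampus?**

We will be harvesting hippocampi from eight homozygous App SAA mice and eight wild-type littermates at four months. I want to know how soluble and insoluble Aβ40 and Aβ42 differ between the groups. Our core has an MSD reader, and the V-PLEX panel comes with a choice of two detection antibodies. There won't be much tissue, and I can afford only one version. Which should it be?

**Accepted answer**

Get the 4G8 version. An epitope map would send you to 6E10, because the Arctic mutation alters the stretch that 4G8 binds. Yet in brain from homozygotes of your line and age, the 4G8 kit is the more sensitive one. By how much, and why, remain unsettled. It also picks up the mouse Aβ in your littermates.

Homogenize in TBS with protease inhibitors, spin at 100,000 g for an hour at 4°C, and load that supernatant neat. Homogenize the pellet in 5 M guanidine, 50 mM Tris, pH 8.0, leave it for three hours at room temperature, and clear it at 20,800 g for 20 minutes at 4°C. Load this at 1:20 in Diluent 35.

Expect the homozygotes to read lower for Aβ40. Before calling that a concentration difference, spike separate portions of pooled extract with equal amounts of synthetic Arctic or mouse Aβ40 and Aβ42. If recoveries differ, try genotype-matched calibrators first. Either way, report Aβ42/Aβ40 beside your concentrations, because any detection factor common to both peptides divides out.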